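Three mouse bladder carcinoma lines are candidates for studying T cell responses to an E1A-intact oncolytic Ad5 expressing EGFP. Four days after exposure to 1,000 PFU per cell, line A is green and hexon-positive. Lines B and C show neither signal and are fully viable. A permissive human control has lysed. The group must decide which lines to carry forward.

The usual screen would discard B and C, mistaking possibly stalled infection for failed entry.

Question 1. Which measurement should decide?

Blot E1A at 24 and 48 hours, since it can appear without EGFP, hexon or death. Include human and immediately washed controls.

Question 2. When is a line dropped?

Drop it only when the highest dose yields no new E1A and the human control works.

Question 3. Why keep a dark, E1A-positive line?

It may upregulate MHC I and CD80 and respond in immunocompetent mice. Precedent is slim, so test both outcomes.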